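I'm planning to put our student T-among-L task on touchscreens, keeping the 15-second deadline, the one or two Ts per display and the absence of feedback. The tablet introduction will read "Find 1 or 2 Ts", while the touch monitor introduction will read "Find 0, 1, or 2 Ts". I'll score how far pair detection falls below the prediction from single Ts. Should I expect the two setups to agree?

Students promised a T search longer when empty-handed and find more lone targets, yet complete about as many pairs. Expect a larger score on the tablets, then, probably owing to their introduction. Your measure is easy-alone accuracy × hard-alone accuracy − pair accuracy, so better performance on singles is enough to increase it.

Put the same sentence on both devices, choosing the expectation you intend to study, and quote it in your methods. Then compare single and pair accuracy separately before blaming either screen for missed second targets.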